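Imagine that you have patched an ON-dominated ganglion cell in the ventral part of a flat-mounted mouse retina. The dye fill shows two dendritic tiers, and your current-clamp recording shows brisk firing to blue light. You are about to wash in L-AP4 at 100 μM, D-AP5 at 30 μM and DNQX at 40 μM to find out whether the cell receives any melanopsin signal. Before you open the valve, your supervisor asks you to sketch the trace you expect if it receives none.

Most people would draw a flat line, reasoning that L-AP4 handles the ON pathway and DNQX handles the OFF pathway. A better sketch has a shallow dip lasting the whole light step, then a recovery, perhaps with a burst of spikes.

The likely reason is that this dose of DNQX spares some of the GluK1-containing kainate receptors through which cones drive OFF bipolar cells. If your cell has OFF input, it keeps receiving a trickle of excitation in darkness. Light shuts off the trickle, and darkness restores it. Save your nearly flat line for a bath that also contains 1 μM ACET, which selectively antagonizes GluK1.

Here is how to run the experiment. Start in plain medium, then apply L-AP4 alone, watching for your ON response to reverse. Bring in D-AP5 and DNQX next, and finish with ACET. At every stage, present steps of about 15 seconds covering roughly 11 to 13.5 log photons/cm²/s. Trace the voltage floor beneath the spikes and compare its last five seconds with baseline. Then look at what follows offset. Losing the transients does not prove that the pathway is silent. Because ACET comes last, also run time-matched recordings without it.

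Suspect leakage if the dip is similar across intensities and ACET mostly erases it. Think of melanopsin when a depolarization survives ACET, creeps upward above about 12 log units, increases with intensity and takes many seconds to fade. Staining for melanopsin and testing tracer coupling then help distinguish an intrinsic signal from a relayed one.

Treat your sketch as a prediction to test. It rests on a single cell type, findings vary between labs, and population spike recordings may show nothing. Your own voltage traces, with and without ACET, will tell you whether it applies.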